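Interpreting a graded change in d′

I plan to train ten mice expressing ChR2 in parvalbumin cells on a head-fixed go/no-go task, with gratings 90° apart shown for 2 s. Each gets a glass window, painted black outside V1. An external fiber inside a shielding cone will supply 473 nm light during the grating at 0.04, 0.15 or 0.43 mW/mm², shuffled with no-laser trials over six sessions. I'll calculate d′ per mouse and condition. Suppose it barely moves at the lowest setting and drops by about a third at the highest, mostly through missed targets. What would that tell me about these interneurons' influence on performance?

I first wonder whether blue light alone could do this, since heating and stray light would also grow with power. Over roughly 4 mm² of exposed V1, the top setting delivers about 1.7 mW, or 3.4 mJ per trial. I estimate a few tenths of a degree of warming at most, whereas disrupting an easy discrimination would probably take degrees. Light reaching the eyes would have to mask a large orientation difference, which seems unlikely with the cone and paint, in eyes adapted to a monitor.

Could the drive saturate or fade? ChR2 half-activates at roughly 1 mW/mm², so these settings should give graded currents. It partly desensitizes within tens of milliseconds, but a plateau persists through 2 s. The lowest setting may simply recruit few cells.

I would read the result as showing that driving V1 parvalbumin cells impairs performance in an intensity-dependent way, most likely by suppressing the cortical response to the grating. Extra misses fit weakened evidence for the target, and the fall in d′ argues against mere reluctance to lick. I would report hits, false alarms and criterion too, and opsin-negative mice would confirm the attribution. The result concerns added inhibition, so it would not establish what these cells' normal activity contributes.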